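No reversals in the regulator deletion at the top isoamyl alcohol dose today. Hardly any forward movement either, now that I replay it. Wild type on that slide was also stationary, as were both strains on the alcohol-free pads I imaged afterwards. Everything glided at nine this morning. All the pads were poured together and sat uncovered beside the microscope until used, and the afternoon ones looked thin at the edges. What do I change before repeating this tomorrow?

Keep the pads from drying out. Thin edges after hours uncovered, with wild type stalled even without alcohol, point strongly to dehydration. Today's afternoon recordings say nothing about the deletion, because cells have to move to reverse.

Pour fresh pads tomorrow with the same recipe and keep them in closed boxes with wet tissue, or cast a small batch before each block. Give every pad the same brief drying and settling time after spotting, then seal it in a chamber with an air gap around the agar. Isoamyl alcohol evaporates too, so add it to cooled molten agar just before casting, cover immediately and store each dose separately, away from the alcohol-free pads.

Put both strains on each pad, shuffle the dose order, and image an alcohol-free control at the start, middle and end. Replay a short clip to confirm gliding before each full recording. Score speed and the fraction moving, and count reversals only in moving cells.

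If the late controls still stall, put those same cells on a freshly poured pad. Recovery implicates pad storage, whereas continued stalling suggests the suspension has aged and you should take fresh cells from a growing culture. If only the top dose stops wild type, it is inhibiting motility, so compare the strains at lower doses. If the deletion glides normally but still fails to reverse at the top dose, check whether it reverses more than wild type at low doses, since losing a Frz inhibitor can also stop reversals under strong stimulation, probably through excess signal.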